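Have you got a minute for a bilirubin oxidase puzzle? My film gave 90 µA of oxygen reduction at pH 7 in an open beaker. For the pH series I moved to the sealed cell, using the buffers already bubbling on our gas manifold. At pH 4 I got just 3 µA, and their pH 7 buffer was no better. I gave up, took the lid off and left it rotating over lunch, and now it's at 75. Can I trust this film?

Yes, the film is very probably fine. Your manifold almost certainly carries nitrogen or argon, so those buffers had been stripped of oxygen, your substrate. Taking the lid off let air back in. Recovering 75 of the original 90 µA is reasonable after several buffer changes and a lunchtime of rotation.

Check which gas is on the line, then repeat the series, since the 3 µA readings tell you nothing about pH.

- Use buffers equilibrated with air at the working temperature, and leave the cell open or feed it humidified air. Pure oxygen gives about five times the concentration if you need to get closer to enzyme saturation.
- Return to pH 7 between test buffers, and normalise each reading to the neighbouring pH 7 values to correct for film loss. Leave the extremes until last.
- Raise the rotation rate until the current barely changes, because oxygen transport can otherwise flatten the profile. If it keeps climbing, use a Koutecký-Levich extrapolation.
- Record whole voltammograms, since the wave shifts with pH, and keep chloride low because it can inhibit, especially in acid.

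Keep a little of the degassed buffer under gas, as it will give you a handy baseline with almost no oxygen.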